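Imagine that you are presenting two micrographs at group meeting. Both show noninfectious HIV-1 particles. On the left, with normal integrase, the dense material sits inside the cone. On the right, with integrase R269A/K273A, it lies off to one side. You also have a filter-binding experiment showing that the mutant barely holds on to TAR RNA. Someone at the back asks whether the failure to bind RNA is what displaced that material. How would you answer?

Most of us would check folding, oligomerisation, catalysis and LEDGF binding, then say yes if they looked normal. The trouble is that none of those checks asks what else touches the residues we changed. The host protein INI1, also called SMARCB1, needs that very patch. This mutant, like K264A/K266A, loses its grip on INI1 and RNA to a similar degree. LEDGF binds somewhere else, so it gives you no warning.

What should you do? Put the C-terminal domain into two Alpha assays, one with TAR and one with INI1 residues 183–304. Stay below saturation, at around 100 millimolar sodium chloride. Subtract background from mutant and wild type, and divide the first by the second. Bring along W235F, which binds both partners, and W235E, which loses both. Then confirm with full-length protein.

You earn the label "RNA-selective" only when RNA binding goes and INI1 binding stays. When both go, your micrographs tell you that the patch matters. Which partner drives maturation remains unsettled by this experiment, and that is your answer to the person at the back.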